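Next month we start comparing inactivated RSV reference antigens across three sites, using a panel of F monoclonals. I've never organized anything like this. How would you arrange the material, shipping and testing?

I'd have one site aliquot and code everything, using a single lot of each antigen, monoclonal, conjugate and plate. Prepare single-use vials for twice the planned runs, including stabilized prefusion and postfusion F controls. The panel should cover prefusion-specific epitopes (D25) and shared ones (palivizumab), since inactivation can change conformation. Check their binding ratio before and after shipping.

Start transfer agreements and inactivation paperwork now, as they cause most delays. Ship frozen antigens early in the week on dry ice with a logger, and store at minus 80°C. Have the sending site's aliquots make a round trip too, so handling matches. Thaw and coat on the testing day, since unfixed particles, at least of strain A2, can lose much of their prefusion F overnight at 4°C.

Pilot one plate per site under a shared ELISA protocol, then run duplicate eight-point titrations on three separate days. Analyze raw data centrally, relative to a common reference on every plate, and agree acceptance limits beforehand, such as duplicate CVs below 20%.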